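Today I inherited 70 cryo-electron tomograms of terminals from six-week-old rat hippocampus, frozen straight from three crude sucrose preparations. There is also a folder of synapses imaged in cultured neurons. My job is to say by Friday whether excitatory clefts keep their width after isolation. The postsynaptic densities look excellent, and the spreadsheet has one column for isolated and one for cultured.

I need to split that isolated column. Where only an open postsynaptic patch remains, the cleft can be roughly 40 nm instead of 31, even with an excellent density. Sealed compartments should sit near 32 nm, so a combined mean would depend on my mixture. I will trace each membrane first, mark it open, sealed or uncertain, and measure the groups apart. The sealed ones become my internal control. Since support for this is thin, I will check the difference in every preparation, then compare sealed terminals with the cultures.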